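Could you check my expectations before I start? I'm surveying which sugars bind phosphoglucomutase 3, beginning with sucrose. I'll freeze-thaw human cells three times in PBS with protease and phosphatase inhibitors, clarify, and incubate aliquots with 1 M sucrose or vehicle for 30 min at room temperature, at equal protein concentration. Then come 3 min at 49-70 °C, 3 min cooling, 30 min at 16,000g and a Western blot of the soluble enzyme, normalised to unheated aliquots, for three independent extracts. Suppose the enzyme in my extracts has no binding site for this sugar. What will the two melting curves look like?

The number that matters most is 1 M, which is about 340 g/L of sucrose against perhaps a few g/L of protein. At that level sucrose changes the solvent. It is preferentially excluded from protein surfaces, which makes unfolding less favourable without any binding site. This typically raises melting temperatures by roughly 3-8 °C, as much as many real ligands do. Normalising to unheated aliquots won't remove it.

The spin also differs between your arms. Sucrose roughly triples viscosity and raises density to about 1.13 g/mL, so aggregates sediment around four to five times more slowly. Your 30 minutes becomes equivalent to roughly 7. Large aggregates should still pellet, but small ones may remain and count as soluble enzyme.

So expect the sucrose curve to sit to the right of the vehicle curve, probably by several degrees and possibly with a raised high-temperature tail. It will be reproducible and look like binding even though there is none. For the survey, titrate sugars over roughly 0.1-10 mM, where general stabilisation is negligible, with N-acetylglucosamine-6-phosphate as a candidate positive control. Blot a few unrelated proteins too, and include sorbitol at matched concentration. Specific binding should saturate and be selective, whereas the solvent effect grows with concentration and shifts many proteins.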